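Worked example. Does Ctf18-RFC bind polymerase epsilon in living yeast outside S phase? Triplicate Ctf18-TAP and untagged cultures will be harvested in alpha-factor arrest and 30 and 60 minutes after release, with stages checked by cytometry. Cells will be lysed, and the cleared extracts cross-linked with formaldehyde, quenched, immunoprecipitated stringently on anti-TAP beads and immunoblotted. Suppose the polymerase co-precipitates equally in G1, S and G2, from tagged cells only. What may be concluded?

The order of the steps determines what this experiment measures. Formaldehyde is added after lysis and clearing, so it captures whatever is associated in the extract. By then, compartments have been broken, much of the chromatin has been removed, and soluble Ctf18-RFC and polymerase epsilon have had many minutes to mix. Both are present throughout the cycle and can bind directly, while protein complexes commonly exchange partners within seconds to minutes. Association after lysis is therefore entirely plausible and could account for the whole signal.

If the two met only at replication forks in living cells, G1, S and G2 extracts could still give equal bands. Stringent washing would not help, because newly formed complexes become covalently fixed too. The untagged control excludes binding to the beads, and cytometry confirms the stages, but neither shows when the complex formed. Bridging by DNA is a lesser concern in cleared extract and can be checked with nuclease before fixation.

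The supported conclusion is that Ctf18-RFC and polymerase epsilon from all three stages can associate in extract, with no evident stage-specific modification preventing it. Binding in living cells outside S phase remains possible but is not established. To test it, intact cells should be cross-linked and quenched before lysis under conditions that disrupt uncross-linked complexes. A mixing control should accompany this, combining Ctf18-TAP cells with cells carrying only a differently tagged polymerase before lysis. Recovery of that tagged polymerase would reveal association in the extract.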